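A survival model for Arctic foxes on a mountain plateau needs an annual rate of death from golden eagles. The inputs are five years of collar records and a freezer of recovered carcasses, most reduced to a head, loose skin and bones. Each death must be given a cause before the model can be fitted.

Counting only talon wounds that bled underestimates this rate, because feeding destroys them. Recognized kills equal true kills multiplied by the fraction retaining evidence, so seek evidence that outlasts feeding. A fox that bites back may retain feathers. Therefore, open every mouth first and have any feathers identified. Then skin the upper neck and shoulders, even with an intact skull or severed ribs, since eagles can leave both. Hemorrhagic talon wounds establish eagle predation; eagle feathers inside the mouth make it probable if nothing suggests another killer. Error rates are unknown, so fit the model with and without probable cases.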